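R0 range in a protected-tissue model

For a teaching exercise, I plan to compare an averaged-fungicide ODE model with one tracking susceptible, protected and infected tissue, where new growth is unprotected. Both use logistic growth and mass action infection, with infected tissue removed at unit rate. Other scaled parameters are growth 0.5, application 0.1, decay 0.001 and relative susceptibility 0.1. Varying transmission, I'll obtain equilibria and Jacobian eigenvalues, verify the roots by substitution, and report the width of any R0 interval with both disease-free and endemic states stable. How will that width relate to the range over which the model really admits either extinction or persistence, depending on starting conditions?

Two locally stable states each attract nearby starting points, so wherever we find both, starting conditions really do decide the outcome. Here, disease removes tissue, unprotected regrowth replaces it, and that sustains infection below R0 = 1.

Could transients erase this? Infection arriving in a young, unprotected crop may take off where it would fail in a mature one. That changes which basin we start in, but both attractors remain, so the interval is unchanged.

Could we miss persistence on a cycle? That would be a concern if the endemic branch lost stability through oscillations. Assuming both healthy classes grow and total tissue limits growth, a rough calculation puts the fold near R0 = 0.47. The other two eigenvalues there have real parts around −0.35, and oscillations remain well damped further up the branch. Eigenvalues cannot strictly exclude a distant cycle, but nothing here suggests one.

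We should therefore expect the reported width to match the real range of alternative outcomes in this ODE model: from the fold to R0 = 1, a width of roughly 0.5. It doesn't tell us how many starting conditions lead to each outcome. The averaged model has no such interval.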